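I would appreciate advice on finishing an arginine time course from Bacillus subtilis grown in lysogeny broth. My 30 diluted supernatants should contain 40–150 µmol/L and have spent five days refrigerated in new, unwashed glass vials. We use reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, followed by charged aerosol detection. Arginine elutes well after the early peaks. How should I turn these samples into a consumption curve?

You can run the samples in their present vials with ordinary external calibration. Storage in unwashed glass matters when arginine is measured by anion exchange with pulsed amperometry, where it is barely retained and merges with an early vial-derived peak that grows over time. Your separation puts arginine well clear of the early peaks, so that bias is negligible. You have no reason to replace the vials or subtract a storage correction.

1. Prepare at least five standards that bracket your samples, for example from 20 to 200 µmol/L, in the sample diluent. Your expected concentrations are comfortably above this technique's quantification limit of about 10 µmol/L.
2. Equilibrate the column and inject your usual diluent blank to check the baseline and carryover.
3. Run the standards and fit peak area against concentration. Charged aerosol response is often curved, so use your validated fit and confirm that it returns the standards' known values.
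4. Analyze uninoculated broth at the same dilution. Lysogeny broth contains real arginine, so expect a peak. It represents the supply available to the cells and should not be subtracted as a blank.
5. Spike that broth at three levels within the calibrated range. Divide each measured increase by the concentration added, and aim for 90–110% recovery.
6. Inject the samples in random order, with a check standard after every ten or so. Recalibrate and repeat the affected injections if a check fails.
7. Read each concentration from the curve and multiply by its dilution factor. If a late sample falls below your lowest standard, rerun it with less dilution or report it as below the calibrated range.
8. Subtract each time point's concentration from the time-zero value and plot the difference against time. This gives net arginine consumption, since cells can also make arginine or release it from peptides in the broth.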